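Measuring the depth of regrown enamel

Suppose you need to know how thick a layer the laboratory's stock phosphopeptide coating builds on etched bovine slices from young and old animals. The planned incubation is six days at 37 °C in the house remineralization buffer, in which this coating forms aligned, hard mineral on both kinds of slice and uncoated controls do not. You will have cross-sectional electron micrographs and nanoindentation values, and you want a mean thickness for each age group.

Use the house buffer as planned. The medium becomes a concern when a coating is to be rejected because its deposit looks disordered in buffer. Two related peptides look that way after three days on bovine enamel despite guiding ordered repair in artificial saliva. Here the coating already yields aligned, hard mineral in the intended buffer and the controls do not, so there is no hidden success to uncover.

1. Cut slices from several teeth in each age group and etch them identically. Differences between individual teeth or etching times could otherwise pass for an effect of age.
2. Reserve sound and etched-only pieces from each tooth. These show how much hardness was lost and what the surface looked like before regrowth.
3. Coat the test slices with 25 µM preassembled peptide for 12 hours. Prepare uncoated and unmodified-peptide slices too, so that ordinary deposition is not credited to the coating.
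4. Make up the buffer to the house recipe and check its pH. The coating's good performance applies to that composition, so leave it unaltered.
5. Incubate all test and control slices together for six days at 37 °C, with equal volumes and the usual renewal schedule. Both age groups then have the same supply of mineral.
6. Rinse, dry and section the slices perpendicular to the surface, because an oblique cut exaggerates thickness.
7. Measure the aligned layer at several preset positions per slice by scanning electron microscopy. Presetting them keeps you from favoring the thickest patches.
8. Indent companion slices and compare them with the reference pieces. This confirms that the layer being measured is hard, which hydroxyapatite diffraction peaks would not tell you.
9. Average the measurements within each tooth, then calculate the mean and spread for each age group. Positions on one tooth are not independent replicates.

Report the thicknesses as regrowth in this buffer in vitro, and keep the buffer for this coating.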